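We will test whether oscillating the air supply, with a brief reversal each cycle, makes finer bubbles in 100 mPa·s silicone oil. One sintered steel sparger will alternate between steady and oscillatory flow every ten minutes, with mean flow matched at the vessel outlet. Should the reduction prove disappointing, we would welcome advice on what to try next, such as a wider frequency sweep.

Unequal gas delivery is the obvious suspect, but matching at the outlet deals with it. My concern is that nearly every control follows a treatment on the same hardware. Whenever an effect outlasts its cause, such controls retain some of it and the contrast shrinks.

Porous alumina in viscous, wetting liquids keeps making smaller bubbles for half an hour after oscillation, possibly until dried, probably because liquid is sucked into its pores. Oil wets steel too, so I suspect that your schedule could make a useful oscillator look feeble.

Before sweeping frequencies, clean and dry the sparger and vessel, and tune the oscillator with the vessel isolated. Collect every steady baseline first, over a period as long as the oscillatory block that follows. Then return to steady flow for well over 30 minutes, keeping those data separate. If these bubbles are smaller than the baseline by more than drift explains, abandon alternation and judge the oscillator against the initial block alone.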